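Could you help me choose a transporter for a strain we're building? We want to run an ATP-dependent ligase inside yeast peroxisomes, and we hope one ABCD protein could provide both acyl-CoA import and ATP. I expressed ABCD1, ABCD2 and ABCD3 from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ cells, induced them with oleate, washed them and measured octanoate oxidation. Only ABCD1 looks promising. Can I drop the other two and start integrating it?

Dropping them now could cost you two usable candidates. Your cultures made oleoyl-CoA, which ABCD2 and ABCD3 readily accept and which apparently competes with ATP. Washing won't undo that. ABCD1 favors longer chains, so your screen was tilted toward it.

Repeat the selection with ethanol-grown cells, which still have ample β-oxidation for this readout. Give all three strains and empty vector at least 24 hours in selective 0.5% glucose. Then move them overnight, at 28°C, into 2% ethanol with 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and your supplements. Add no fatty acids, and leave out Tween 80 because it is an oleate ester. Run your assay as before and judge each candidate against the ethanol-grown vector.

Before integrating anything, confirm it with a peroxisomal ATP sensor, as the case for ABCD2 and ABCD3 rests on oxidation alone. Finally, retest in your intended production medium. Competition remains an inference, but it predicts that feeding a transporter's preferred fatty acid would leave your ligase less ATP.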